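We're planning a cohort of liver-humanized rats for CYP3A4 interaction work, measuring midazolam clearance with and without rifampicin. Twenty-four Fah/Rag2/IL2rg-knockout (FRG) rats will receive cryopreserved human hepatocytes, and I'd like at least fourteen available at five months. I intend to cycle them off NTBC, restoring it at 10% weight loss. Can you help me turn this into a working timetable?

Change the cycling first, because your plan would leave only about eight rats at five months. Their livers fail rapidly, and weight may be a poor alarm: in moribund rats it appears not to follow ALT and AST, though this is only a qualitative observation.

Use this timetable:

- On day −14, give retrorsine at 30 mg/kg intraperitoneally.
- On day −7, begin alternating seven days of 0.2 mg/L NTBC in drinking water with four days of 5 mg/L.
- On day 0, infuse 2.5 million hepatocytes intraportally, and continue cycling by date.

Most recipients survive five months on this combination, although the benefit hasn't been apportioned among its parts. Successful grafts reach about 30% repopulation by seven months, so rat metabolism will still contribute to midazolam clearance.

Your line may differ from the one this works in. Before thawing cells, cycle a few untransplanted rats for two months with daily weights, enzymes after each phase and humane rescue criteria. Go ahead if they develop injury without needing early rescue. If they need rescuing, cut the low-dose phase to five days.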